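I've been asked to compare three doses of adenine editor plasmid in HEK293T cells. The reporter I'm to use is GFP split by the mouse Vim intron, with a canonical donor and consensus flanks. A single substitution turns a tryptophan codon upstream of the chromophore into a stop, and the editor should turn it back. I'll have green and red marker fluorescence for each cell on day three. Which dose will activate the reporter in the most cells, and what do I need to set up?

My first question is whether one base can hold this reporter off. It couldn't if that base were one of the first two in the intron. With consensus flanks, those single mutants of the Vim donor still fluoresce on plasmids, and I'd have to change both bases.

But my substitution is in the coding sequence. A perfectly spliced message still ends translation before the chromophore, and the same stop would darken an intronless GFP. The donor is supposed to work in both states, so its tolerance has no bearing on this job. One change is enough.

That leaves an ordinary dose comparison.

First, I'll sequence the reporter stock and confirm that the guide places the target adenine in the editing window. I'll also look for nearby adenines whose editing would alter the protein.

Second, I'll transfect each dose in triplicate, holding reporter, guide and red marker constant and making up total DNA with empty vector. Alongside those go a marker-only control, the reporter without editor, and the intact GFP parent. I'll include untransfected and green-only cells for setting up the cytometer.

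Third, on day three I'll gate on live single cells and then on the marker. I'll set the green threshold using the no-editor wells and apply it to every sample. The parent will show me where working GFP falls.

Fourth, I'll calculate the percentage of red cells that are green in each well, subtract the no-editor background, and plot the replicates against dose, with median intensity beside them. I'll call this reporter activation, since a green cell can contain both edited and unedited plasmids.

Nothing here calls for new cloning. I'll leave the donor alone and run the three doses with the one-base stop reporter.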